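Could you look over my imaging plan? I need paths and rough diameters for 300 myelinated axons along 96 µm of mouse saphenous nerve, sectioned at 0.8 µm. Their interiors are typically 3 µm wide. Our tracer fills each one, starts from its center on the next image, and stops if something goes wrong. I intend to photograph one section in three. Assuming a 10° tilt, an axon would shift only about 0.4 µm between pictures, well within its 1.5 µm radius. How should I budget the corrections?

Your arithmetic is right, but it describes a straight, regular tube in a perfectly aligned stack. Real axons meander and change outline, and registration adds error. With interiors this small, the apparent margin can vanish. Wider spacing raises the miss rate enough to outweigh having fewer images, so plan to photograph all 120 sections.

Use pixels of about 0.3 µm or finer and retain grayscale. Trace a short stretch with a representative set of axons, including the thinnest, and calculate stops per axon per image. Your correction budget is 300 × 120 × that rate.

To price the alternatives, multiply this total by about 1.35 for 60 images or 1.45 for your proposed 40. These are provisional factors for interruptions, and they may not transfer exactly to your software. You can check them by rerunning the same axons and stretch at both wider spacings and comparing total stops.

During the full run, circle unfillable interiors by hand. Afterward, review sudden changes in position or area, because some mistakes never stop the tracer.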